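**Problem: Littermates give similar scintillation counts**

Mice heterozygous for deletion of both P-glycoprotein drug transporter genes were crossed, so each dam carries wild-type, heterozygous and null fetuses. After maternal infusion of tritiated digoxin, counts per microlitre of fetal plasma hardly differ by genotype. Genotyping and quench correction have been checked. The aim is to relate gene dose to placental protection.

Suspect the tracer. Gap junctions connect the mouse placenta's two syncytial layers, and digoxin, being slim and slow to cross membranes, probably flows through them past the intervening P-gp. Deleting the pump then changes little, however you detect the drug.

Repeat with a steady infusion of paclitaxel, whose bulk and lipophilicity favour the guarded membrane route. Measure free fractions by equilibrium dialysis for dams and each fetal genotype, and compare (fetal concentration × free fraction)/(maternal concentration × free fraction). The mechanism is unconfirmed, so check that nulls now separate clearly from wild types.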